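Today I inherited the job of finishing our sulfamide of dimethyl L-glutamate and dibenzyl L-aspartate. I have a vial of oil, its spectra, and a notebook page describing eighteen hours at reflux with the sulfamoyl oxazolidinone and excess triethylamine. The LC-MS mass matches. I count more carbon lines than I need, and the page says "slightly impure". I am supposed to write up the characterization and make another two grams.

Surplus lines with a single mass can arise when diastereomers place corresponding carbons in slightly different surroundings. Both my α-carbons carry acidic hydrogens, and refluxing base could have removed and replaced them repeatedly. If fractions p and q inverted independently, I have p(1−q) + q(1−p) of the wrong diastereomer, reaching half on full racemization. I cannot accept "slightly" without a number, and more washing would achieve nothing.

I will integrate resolved methoxy peaks and spike with material made from D-aspartate. There is little precedent and no proof of mechanism, so I will test the new batch too, both crude and purified.

For that batch, my priority is never to heat with base present. I will make the glutamate sulfamoyl chloride from its hydrochloride and 3.3 equivalents of sulfuryl chloride in acetonitrile, at 60 °C for 24 hours with an acid trap. After evaporating, extracting into ether and concentrating, I will add dichloromethane and 1.1 equivalents of aspartate ester hydrochloride. Triethylamine, up to about 2.1 equivalents, goes in last over ice. I will work up after thirty minutes at room temperature.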